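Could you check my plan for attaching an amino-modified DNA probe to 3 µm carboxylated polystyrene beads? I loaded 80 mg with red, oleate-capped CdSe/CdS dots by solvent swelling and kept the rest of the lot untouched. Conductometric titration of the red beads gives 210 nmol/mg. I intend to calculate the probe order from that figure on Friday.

Hold the order until you have measured how much amine the red beads can couple. Despite being hydrophobic, these dots accumulate on the surface and probably block carboxyls, while their ligands apparently inflate the titration. Provisionally, expect a third of the untouched beads' coupling capacity, which is itself below their titrated total.

Take triplicate 5 mg samples of both batches. Give them an hour in excess EDC/sulfo-NHS in MES at pH 5, then a night with the cleavable reporter N-APPA in phosphate at pH 8. Include a higher reporter dose to confirm saturation. Wash thoroughly and add 4 mM TCEP for 45 minutes. Spin down, wash twice, and combine those three supernatants, so you can read the released 2-thiopyridone at 343 nm without bead scattering.

Your capacity in nmol/mg is 10⁶ × blank-corrected absorbance × pooled mL, divided by (8,000 × path in cm × mg of beads). DNA is bulkier than the reporter, so regard this as a maximum and size the order from a small probe dilution series.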